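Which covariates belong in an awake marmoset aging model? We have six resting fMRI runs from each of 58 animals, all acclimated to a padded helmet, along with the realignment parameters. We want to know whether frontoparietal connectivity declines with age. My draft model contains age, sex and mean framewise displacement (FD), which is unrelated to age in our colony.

Your model accounts for how much the animals move on average. Young marmosets might make rare lunges while old ones shift restlessly, giving equal means but different artifacts.

From every FD trace, extract the mean, median, standard deviation, skewness, log maximum, and a gamma fit's shape and log scale. Add the wavelet variance fraction at 0.01–0.08 Hz, the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz, and the three Hurst estimates of persistence from MATLAB's wfbmesti. Average within animals, standardize across them, and run principal component analysis.

Replace mean FD with roughly five component scores, and check whether age relates to the scores or the features. Then regress the scores out of connectivity and use partial least squares with permutations to see whether the features predict what remains. Add components until they don't. This check matters because five is only a starting point borrowed from humans. Also confirm that loadings agree between halves of your colony.

Show the age effect from both models, remembering that adjustment can remove real aging variance and cannot exclude breathing differences.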